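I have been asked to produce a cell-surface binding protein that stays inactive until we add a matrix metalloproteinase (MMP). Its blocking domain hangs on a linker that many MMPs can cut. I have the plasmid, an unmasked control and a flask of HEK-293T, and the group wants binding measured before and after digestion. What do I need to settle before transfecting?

The host matters most. HEK-293T expresses MMP-2, -11, -15, -16 and -17, so my protein could be almost fully activated before I add anything. Marimastat is tempting, but I should expect it to leave residual activity. For complete masking, I should get cells with all five genes knocked out. Evidence is thin and labs report mixed results, so first I'll compare my construct with a length-matched 3C protease linker, which these cells cannot cut. If only the MMP version binds undigested, I'll suspect host cleavage and arrange the knockout.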